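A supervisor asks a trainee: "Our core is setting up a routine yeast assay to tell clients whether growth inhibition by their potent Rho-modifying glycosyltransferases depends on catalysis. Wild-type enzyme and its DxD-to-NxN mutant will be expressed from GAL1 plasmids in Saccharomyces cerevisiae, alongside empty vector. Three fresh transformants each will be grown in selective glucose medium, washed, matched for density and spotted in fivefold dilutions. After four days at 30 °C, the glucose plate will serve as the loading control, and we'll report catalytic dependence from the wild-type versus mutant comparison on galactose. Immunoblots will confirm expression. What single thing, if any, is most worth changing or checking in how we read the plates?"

I want the difference between wild type and mutant on galactose to reflect catalysis. An unstable mutant would grow well for the wrong reason, but the immunoblots address that. Galactose itself slows growth, and the empty vector shows by how much. Three fresh transformants guard against an odd clone. The NxN mutant could retain some activity, so inhibition by both constructs would be ambiguous, but the vector on the same plate would make that outcome obvious.

Next I ask whether the glucose plate really reports only how many cells I spotted. Glucose represses GAL1 strongly, but repression is not absolute, especially from a multicopy plasmid. For most proteins the leak would be irrelevant. These are potent enzymes acting catalytically on Rho GTPases, which yeast needs for polarity and wall synthesis, so very little protein might impair growth. The wild-type strain could then be sick in the preculture and on the control plate while the mutant stays healthy.

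Matching density does not remove this problem, because swollen or dead cells still scatter light. If the wild-type spots look a dilution weaker on glucose, I might blame pipetting and discount the galactose difference fivefold, or respot with more cells. Either would subtract some of the effect I am trying to measure. Complete killing on galactose would survive that mistake, but a partial phenotype might not. Four days of growth could also let slow spots catch up enough to look normal at a glance. I do not know that any given client's enzyme will do this, but the plates already contain the comparison that would reveal it.

The risk most worth checking is that the loading control is itself inhibited. I would first compare wild type with empty vector and mutant on glucose, looking at colony number and size in the most dilute spots. If they match, I would read galactose as planned. If wild type is consistently weaker across transformants, I would report probable toxicity under repression and would not normalise to that plate.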